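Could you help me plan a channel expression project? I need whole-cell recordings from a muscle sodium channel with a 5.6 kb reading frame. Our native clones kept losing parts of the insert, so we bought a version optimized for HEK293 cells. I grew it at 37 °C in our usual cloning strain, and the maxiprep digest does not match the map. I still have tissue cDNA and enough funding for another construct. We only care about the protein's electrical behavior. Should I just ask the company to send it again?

Start designing a replacement whose DNA is as far from the native sequence as the genetic code allows, with no change to the protein. Another tube of the same construct may well rearrange too. Commercial optimization is meant to improve expression, and it can leave a gene unstable in E. coli, possibly through repeats or accidental bacterial promoters.

Here is how I would organize the work.

1. Secure your reference by reading PCR products straight from the cDNA. Anything grown in bacteria could already be altered.
2. Go through the reading frame and select, for each residue, the codon with the most mismatches to the native one. Where choices are equal, take the one less like your purchased gene.
3. Inspect the draft for fresh repeats, promoter-like motifs, very high or low GC content and stretches of rare codons, and fix them synonymously.
4. Divide the number of bases shared with the native gene by the coding length. Keep the practical candidate with the lowest identity, because nobody has established a safe figure. Translate it to confirm the protein.
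5. Meanwhile, transform the original supplied DNA into a strain for unstable inserts and screen extra colonies at 30 °C. It costs little, but if separate clones continue to rearrange, place the new order.
6. State in the order that the company must not run its optimizer on your sequence.
7. Check every batch for transfection by digest and whole-plasmid sequencing, and make sure that it remains intact when grown again.
8. Include mock-transfected cells in your recordings. Stable constructs can give currents several times smaller than a well-expressed human channel, so a weak signal need not mean damaged DNA.

I cannot promise success, because the evidence is qualitative and confined to related frog genes. Step 7 will tell you whether it holds for yours.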